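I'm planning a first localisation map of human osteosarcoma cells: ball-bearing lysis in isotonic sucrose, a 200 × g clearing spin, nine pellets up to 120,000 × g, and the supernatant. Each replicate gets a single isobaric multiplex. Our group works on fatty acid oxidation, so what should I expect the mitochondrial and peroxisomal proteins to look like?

Missing values between fractions worry most newcomers, but measuring all ten in one multiplex largely removes that problem.

The thing to think about is that every fraction will be a mixture. Two populations can turn up in all the same tubes and still be distinguishable, provided that their proportions differ reproducibly along the series.

Your mitochondria and peroxisomes will contaminate each other's pellets. If you took that as failure and combined them, you would discard the very distinction your group needs.

With gentle lysis and this many steps, their profiles can separate clearly in these cells, even better than on an 8–18% iodixanol gradient. Size is the probable reason, since mitochondria range larger. Expect more difficulty with peroxisomes against endoplasmic reticulum (ER), ER against plasma membrane, and lysosomes against mitochondria.

Not every lab sees the same separations, so run one replicate first. Scale each profile to sum to one, overlay the markers for all those compartments, and look beyond the first two principal components before declaring any pair unresolved.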